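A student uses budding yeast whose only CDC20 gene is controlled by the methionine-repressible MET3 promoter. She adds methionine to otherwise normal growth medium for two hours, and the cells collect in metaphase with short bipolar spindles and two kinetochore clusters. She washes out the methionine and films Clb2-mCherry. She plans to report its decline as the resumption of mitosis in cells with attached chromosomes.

Question 1. How do these traces come about?

Answer. Methionine shuts off production of Cdc20, the activator that APC/C needs at metaphase. Clb2 therefore stays high while the spindle forms and captures the chromosomes. After the wash, newly made Cdc20 activates APC/C, and fluorescence drops.

Question 2. When would such a drop be poor evidence of attachment, and is this such a case?

Answer. It is poor evidence after prolonged treatment with a spindle poison such as nocodazole. Recapture is slow after washout, and many cells start destroying Clb2 while Mad2 still marks unattached kinetochores. Her cells kept their spindles and made their attachments while waiting for Cdc20. Her interpretation is sound, and she needs no additional reporter.

Question 3. How should she extract the timing?

Answer. She should average the background-corrected signal across each mother and its bud, smooth the trace, and mark where a lasting decrease starts. She can then give the median and spread of these times from washout, counting cells that stay arrested separately. The delay includes the time needed to make Cdc20.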